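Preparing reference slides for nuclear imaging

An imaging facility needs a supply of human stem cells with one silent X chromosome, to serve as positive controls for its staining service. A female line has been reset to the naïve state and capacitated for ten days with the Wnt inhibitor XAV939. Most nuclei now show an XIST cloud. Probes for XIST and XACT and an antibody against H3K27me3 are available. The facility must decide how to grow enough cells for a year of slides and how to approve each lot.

The expansion medium matters most. Freeze vials and fix reference coverslips when capacitation ends, then grow the remaining cells in E8. Continuing Wnt inhibition with XAF (XAV939, Activin A and FGF2) seems conservative, but it does not keep the chromosome silent. XIST can vanish within about seven weeks in XAF while persisting in E8. This decay of inactivation is called erosion.

Approve each lot by reading all three markers in the same nuclei. An XIST cloud overlapping an H3K27me3 domain marks an inactive X. A nucleus lacking both, with XACT on both alleles, is eroded. Two XACT signals alone are no reason for rejection, because a recently silenced X may still transcribe XACT.

Fix the slides as soon as there are enough cells, since E8 neither prevents erosion indefinitely nor reverses it. If successive lots worsen, thaw an early vial. The advantage of E8 is unexplained and rests on limited evidence, so check it by dividing one batch between the media and counting eroded nuclei over time.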